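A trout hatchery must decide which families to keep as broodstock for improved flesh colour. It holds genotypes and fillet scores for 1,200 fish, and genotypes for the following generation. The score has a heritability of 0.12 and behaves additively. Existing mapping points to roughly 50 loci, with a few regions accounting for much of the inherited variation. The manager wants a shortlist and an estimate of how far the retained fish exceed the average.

**1. The usual approach is to shortlist with GBLUP alone, which overlooks how few loci are involved. Why could that cost genetic gain?**

GBLUP starts by treating all markers as equally likely to matter, so it profits very little when the signal is concentrated. Among 50 loci, differences in effect and allele frequency leave several carrying much of the variance. A tuned random forest can home in on those regions and rank fish somewhat better without any gene interactions. It is tempting to dismiss this with just 1,200 weakly heritable scores, but those conditions favour the forest's edge.

**2. How should the hatchery choose its predictor?**

It should build simulations resembling its stock and marker panel, varying QTL number (50, 100 and 5,000), reference size and heritability in all combinations. Smaller sets of loci and fish should be subsets of the larger ones. After tuning on a replicate kept apart, it fits every model to about 20 common replicates and predicts a later generation. Accuracy is the correlation with true breeding value, and each scenario yields a mean within-replicate difference from GBLUP and a standard error.

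The deciding step is to identify scenarios whose top regions explain about as much variance as the real ones. Adding QTL erodes forest accuracy but scarcely affects GBLUP, so an advantage at 50 may be gone at 100. Those figures derive from one livestock simulation design, which is why trout need their own check. Bayesian variable selection also deserves a place, because it could outperform both.

**3. How does that choice become a shortlist and a forecast?**

The hatchery fits the winner to its real records and ranks families by their candidates' mean prediction. It then obtains the slope b of true on predicted values from the matching simulations and estimates superiority as b × (retained mean − overall candidate mean). Forest predictions are compressed, so b should exceed one, whereas GBLUP should need little correction.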